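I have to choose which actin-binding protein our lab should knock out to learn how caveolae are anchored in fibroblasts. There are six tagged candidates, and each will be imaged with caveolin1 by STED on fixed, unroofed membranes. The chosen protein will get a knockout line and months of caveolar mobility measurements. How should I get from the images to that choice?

Most people would rank the six by overlap and take the winner, reasoning that an anchor need only bind some caveolae. But on these membranes, tagged EHBP1 overlaps about a fifth of caveolae and belongs there, while one overexpressed dynamin2 mutant, at least, comes close despite being faint or absent at caveolae in correlative images. It mainly marks clathrin sites. A ranking could send us after a protein that hardly accumulates at caveolae.

First, I'll include clathrin as a third color, using Thermo Fisher's MA1-065 heavy chain antibody at 1:2000. That tells me which candidates sit at clathrin sites. I can't assume the extra channel alone improves my caveolar counts.

Second, I'll score caveolae individually, taking several hundred per candidate from several cells and keeping those far from clathrin. A gap of 150 nm between edges is my trial cutoff.

Third, I'll apply the same scoring rule to caveola-free patches of equal size and equal distance from clathrin. This matters most for the ranking, because an abundant actin-binding protein could land on many caveolae by coincidence. Each candidate needs its own baseline.

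Fourth, I'll shortlist those scoring clearly higher at caveolae than at patches, since neither nearby clathrin nor chance explains that difference. For the rest, I'll write that no association was detectable away from clathrin and that overlap near it remains undecided.

Fifth, I'll stain the shortlisted proteins at endogenous levels and align STED images with platinum replica electron micrographs, where caveolae are recognizable by structure. This could miss a sparse or short-lived linker, but the preparation and alignment are worth doing before months of genetics.

Only the knockout experiments can test anchoring itself. I'll order guides for the best candidate that passes both the patch comparison and confirmation, and order none if all six fail.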